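A sonicator probe breaks open bacteria to make extract for cell-free protein synthesis. Going well beyond the optimal energy leaves the extract less active, possibly by releasing interfering debris, although a warm incubation and second spin help restore it.

A cryogenic mill grinds dried root with a magnetically driven impactor. Its top rate can leave coarser powder than a middle rate, perhaps because the field reverses before each stroke finishes. In both processes, extra effort eventually undermines the result.

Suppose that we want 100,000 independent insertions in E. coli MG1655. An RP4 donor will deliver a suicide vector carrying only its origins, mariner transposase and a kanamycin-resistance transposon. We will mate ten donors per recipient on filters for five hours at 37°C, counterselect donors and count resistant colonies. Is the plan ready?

One input has been set high without trying a lower value, and forceful settings can spoil the material they act on. Donor excess corresponds to sonication energy or milling rate, and living mutants to the useful product. The library may therefore fall well short of expectation.

Here the cause is known. Ordinary suicide vectors lack entry exclusion, so recipients are mated repeatedly and can die, a process called lethal zygosis. Unlike the extract, dead cells cannot be restored afterwards, so protection must act during mating.

Before scaling up, put the RP4 exclusion gene trbK inside the transposon, with a promoter and ribosome-binding site active in the recipient. Compare both vectors at 1:1 and 10:1 in triplicate, keeping recipient input and time constant. Measure survival against a donor-free control, and choose the condition giving the most edited cells per mating.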